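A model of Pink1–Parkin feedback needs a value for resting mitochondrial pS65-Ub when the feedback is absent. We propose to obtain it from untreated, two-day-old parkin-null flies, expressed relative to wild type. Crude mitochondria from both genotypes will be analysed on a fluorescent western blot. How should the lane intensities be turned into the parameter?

Let A be pS65-Ub per unit of whole-fly protein, r the proportion of that mark recovered in the fraction, and p the proportion of protein recovered. At equal loading, background-corrected intensity is proportional to A × r/p. Hence:

Fraction ratio = (A_null / A_WT) × (r/p)_null / (r/p)_WT.

The fraction ratio gives the wanted abundance ratio only when the recovery terms cancel. For these flies they do not: whole lysate shows strong accumulation, whereas crude fractions show no substantial rise. Whether marked organelles go missing or shed the mark, the algebra is identical, and the model would be fitted to far too little pS65-Ub.

We therefore remove the enrichment step. Disrupt twelve whole flies with ceramic beads in 180 µL of cold RIPA containing protease and phosphatase inhibitors. After 10 minutes on ice, clarify twice at 21,000 × g, for 5 and 10 minutes. Blot 30 µg within the linear range, using Pink1 nulls to define background. If wild type is indistinguishable from background, enter a lower bound.

Fractions become admissible only if split batches, blotted together, retain the lysate's genotype difference. Fit this parameter to the whole-lysate measurement.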